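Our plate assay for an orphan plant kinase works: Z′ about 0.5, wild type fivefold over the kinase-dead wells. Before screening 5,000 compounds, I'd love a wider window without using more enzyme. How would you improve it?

My first move would be to lower the background, after one plate to find its source. Compare wild type, kinase-dead and no enzyme, each with and without substrate and ATP, then work through these as needed.

1. If dead and no-enzyme wells match, the floor comes from reagents or detection, which is likeliest. For an ADP readout, use ultrapure ATP and allow the full depletion step. For an antibody readout, titrate the detection reagents down.

2. If dead wells are higher and the excess needs ATP, suspect a contaminating ATPase or kinase, or residual activity if it is a lysine mutant. Add gel filtration, with a magnesium ATP wash on the affinity resin to remove chaperones, and compare a catalytic aspartate mutant. Clean up wild type identically. Most lysine mutants are near background, but if your kinase has unusual motifs or large core inserts, residual activity might explain the whole excess. In that case, test an activation-loop mutant too, and use whichever matches a mock purification as your low control.

3. Get more turnover by running two or three times longer, provided the reaction stays linear and below roughly 10 to 20% conversion. Titrate the substrate upwards, but keep ATP near its Km so that competitive inhibitors still show.

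4. Try 5 to 20 mM magnesium with and without 1 to 2 mM manganese, which many plant kinases prefer, across pH 6.5 to 8. Include 0.01% Triton X-100 and 0.1 mg/mL BSA to limit enzyme loss on plastic. The detergent also suppresses aggregating false hits.

5. If the time course lags, preincubate concentrated kinase with magnesium and ATP for 30 to 60 minutes, then desalt. If turnover stays poor on a generic substrate, a small peptide panel is the best remaining bet.

Judge each change by Z′, because precision may buy more than window. At fivefold, cutting both controls' CVs from about 11% to 7% lifts Z′ from 0.5 to nearly 0.7, so check dispensing and edge evaporation too.

Your assay is already screenable, so give this a week, then pilot about 300 compounds twice at the final DMSO concentration, with 16 wells of each control per 384-well plate. If Z′ holds at 0.5 or better, run the library.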